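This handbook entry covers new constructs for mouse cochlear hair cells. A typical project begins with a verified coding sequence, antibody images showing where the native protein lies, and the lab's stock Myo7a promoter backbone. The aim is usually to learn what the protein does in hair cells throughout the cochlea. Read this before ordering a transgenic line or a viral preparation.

1. Specify the cell type, turn and age you need, because a promoter can suit one population and miss its neighbor.

2. Identify the transcript behind your promoter fragment, because antibodies can pool isoforms. Our stock fragment represents canonical Myo7a only. It works well in inner hair cells, poorly in apical outer hair cells and scarcely at all in basal ones, which are thought to start transcription elsewhere.

3. Replace it whenever you need basal or uniform outer hair cell expression. This step matters most, since adding a generic intron is unlikely to overcome an isoform's natural pattern. One option joins CAG, a floxed stop, your coding sequence and polyA, with Atoh1-Cre or Gfi1-Cre supplying recombination.

4. Confirm the driver's timing, because Myo15-Cre and prestin drivers start after birth and may miss neonatal experiments.

5. Test every line or vector at the experimental age, since no substitute is guaranteed. Holding imaging settings constant, record the positive fraction and transgene-to-MYO6 intensity ratio in all three turns. Keep inner and outer hair cells separate, because bright inner cells can conceal a failure.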